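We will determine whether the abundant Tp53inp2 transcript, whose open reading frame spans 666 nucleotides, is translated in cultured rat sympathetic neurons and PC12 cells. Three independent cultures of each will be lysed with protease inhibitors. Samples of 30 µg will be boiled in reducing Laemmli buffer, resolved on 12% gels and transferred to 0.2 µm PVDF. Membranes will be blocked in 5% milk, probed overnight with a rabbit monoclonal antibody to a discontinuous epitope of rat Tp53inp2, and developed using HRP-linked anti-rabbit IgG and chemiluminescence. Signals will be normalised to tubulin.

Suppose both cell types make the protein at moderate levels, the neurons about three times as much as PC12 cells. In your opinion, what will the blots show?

The reading frame predicts a protein of roughly 24 kDa, which suits the gel and membrane. The difficulty is the antibody. A discontinuous epitope consists of residues brought together by folding, and boiling in SDS with reducing agent separates them. Some proteins partly refold on the membrane, but that cannot be relied upon. A blank result could then be mistaken for an untranslated transcript. The authors should use an antibody to a linear epitope, with a Tp53inp2-expressing lysate as a positive control.

As planned, the blots will most likely show normal tubulin but no specific Tp53inp2 band in either cell type, revealing neither the protein nor the threefold difference.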